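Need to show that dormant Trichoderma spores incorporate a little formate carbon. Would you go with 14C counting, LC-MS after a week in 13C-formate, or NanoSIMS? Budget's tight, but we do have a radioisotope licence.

I'd go with 14C. It's cheap once you have the licence and a counter, very sensitive, and captures incorporation whichever compounds the carbon ends up in. The harder part is showing that dormant spores were responsible.

Start with about 10^8 washed spores in 1 mL of buffer, filtered through Miracloth to remove hyphae, and 1 to 2 µCi of formate at 50 to 100 µM total. Run triplicates at zero, 6, 24 and 72 hours and one week, with heat-killed spores and cell-free blanks. Use sealed vials with plenty of headspace and an NaOH trap, since much more formate may be oxidised than assimilated.

Stop by injecting cold TCA to 10%, and let the trap collect the CO2 before opening in a hood. Collect the spores on glass fibre and wash with TCA containing unlabelled formate, then ethanol. Green spores quench scintillation, so check efficiency with an internal 14C spike. You're looking for acid-insoluble counts that rise with time, well above the killed control. Keep the soluble fraction too, as label may sit in small metabolites, and dry it repeatedly from unlabelled formic acid, with vapour trapping, until the blanks are clean.

At each time, score a few hundred spores from parallel unlabelled vials for swelling and germ tubes, and plate for viability and bacteria. Even a few germinating spores could explain a small signal, so be wary of uptake that starts late. Adding 10 mM unlabelled bicarbonate to a set without traps helps test whether the label enters through CO2.

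LC-MS is better when you need to know which metabolites are labelled, but sample within the first day as well, because label in free pools can fade by a week. NanoSIMS earns its cost only if you must show that most individual spores take part, so fix and store some 13C-fed spores in case a reviewer asks.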